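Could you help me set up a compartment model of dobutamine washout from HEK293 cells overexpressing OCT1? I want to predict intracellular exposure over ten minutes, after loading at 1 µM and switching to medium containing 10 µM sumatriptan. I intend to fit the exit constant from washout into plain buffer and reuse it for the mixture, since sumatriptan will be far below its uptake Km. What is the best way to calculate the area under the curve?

The detail that matters is your use of an uptake Km to justify an unchanged exit constant. At these concentrations, sumatriptan leaves about twice as much dobutamine in these cells from two to ten minutes, probably by inhibiting export through OCT1. Your model would underestimate exposure, so give the mixture its own measured curve.

Load for 60 minutes, wash twice with 37 °C buffer, and add buffer with or without sumatriptan. Measure cellular dobutamine at time zero, within the first minute, and at 2, 5 and 10 minutes. The early samples confirm equal loading and catch rapid loss. Report treated-to-buffer ratios, and calculate each area by summing (C₁ + C₂)(t₂ − t₁)/2 across the intervals.

Before assigning the change to an OCT1 term, load expressing and empty-vector cells to similar levels. Measure cells and buffer at 0 and 2 minutes, with and without sumatriptan. Slowing only in expressing cells shows a need for OCT1, though perhaps just for sumatriptan's entry. Slowing in both suggests another route.

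Fit the two conditions separately, and take your exposure estimate from the sumatriptan curve.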